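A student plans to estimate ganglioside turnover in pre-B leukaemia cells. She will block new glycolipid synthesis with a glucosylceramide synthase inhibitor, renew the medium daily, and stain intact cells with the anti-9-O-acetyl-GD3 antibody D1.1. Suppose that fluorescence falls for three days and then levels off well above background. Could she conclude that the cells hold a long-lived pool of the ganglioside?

Begin with the untested premise that only one class of molecule gives the signal. Such premises last when the experiment that would challenge them seems too destructive to work. Yet harsh processing often leaves enough to detect. Alkaline extraction separates DNA strands, for example, but some alkaline extracts of tuberculosis cultures, once cleaned, sequence well by a method that needs paired strands. How usable DNA survives or re-forms is unknown.

Here the neglected experiment is a protein blot. D1.1 recognises sugars that probably have counterparts on proteins, whose synthesis the inhibitor does not target. A plateau due to proteins would be mistaken for stable lipid, exaggerating its lifetime.

The conclusion would therefore not follow. Protein-bound 9-O-acetyl sialic acid can survive SDS-PAGE and transfer, and D1.1 reveals numerous bands in pre-B leukaemia lysates, among them one near 100 kDa, attributed to sialylated nucleolin, and one near 75 kDa. Their contribution to cell staining is unknown. She should blot lysates made in 1% Triton X-100 at pH 7.4 to see whether reactive proteins persist, and follow turnover by mass spectrometry of lipid extracts from each day, prepared without alkali.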